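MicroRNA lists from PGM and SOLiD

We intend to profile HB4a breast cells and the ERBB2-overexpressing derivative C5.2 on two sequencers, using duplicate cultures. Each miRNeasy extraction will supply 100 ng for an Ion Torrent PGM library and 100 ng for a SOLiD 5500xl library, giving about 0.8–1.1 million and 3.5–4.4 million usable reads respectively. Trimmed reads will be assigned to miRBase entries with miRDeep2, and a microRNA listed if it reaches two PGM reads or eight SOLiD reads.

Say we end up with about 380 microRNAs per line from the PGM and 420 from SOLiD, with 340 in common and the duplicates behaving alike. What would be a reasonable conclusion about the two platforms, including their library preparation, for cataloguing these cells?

Small RNA sequencing samples molecules from a library, so a microRNA is listed when its share of that library yields enough reads. Here the cutoffs scale with depth: two reads in about one million and eight in about four million both represent roughly two per million.

Could the shallower PGM runs still miss many microRNAs? A species at five per million would pass the PGM cutoff about 96% of the time, and one at ten per million almost always. Sampling therefore affects only the rare species near the threshold, where it can move entries on or off either list, and it cannot upset the overall comparison.

The reasonable conclusion is that the two workflows, including library preparation, give largely the same catalogue. The 340 shared microRNAs make up 89% of the PGM list and 81% of the SOLiD list, with 40 and 80 unique entries respectively. Either is suitable for cataloguing these cells, with SOLiD giving a list about 10% longer and the shared set forming the most secure core.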